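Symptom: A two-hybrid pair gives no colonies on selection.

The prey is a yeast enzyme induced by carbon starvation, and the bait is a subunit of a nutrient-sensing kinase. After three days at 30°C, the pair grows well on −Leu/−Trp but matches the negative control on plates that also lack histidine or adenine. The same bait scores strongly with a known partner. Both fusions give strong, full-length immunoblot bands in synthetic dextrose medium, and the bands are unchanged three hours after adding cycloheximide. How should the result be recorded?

Action: Record it as no interaction detected in this assay.

Ordinary plates can conceal binding when their nutrients send one partner rapidly to the proteasome, and that situation calls for agar containing MG-132 with a little SDS. Here, both fusions persist for hours in the assay medium after protein synthesis stops, so an inhibitor has nothing to rescue. Keep the standard plates and accept their reading. As with any two-hybrid negative, the proteins might still bind in another context, so swap the fusion orientations or test purified proteins if the question matters.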